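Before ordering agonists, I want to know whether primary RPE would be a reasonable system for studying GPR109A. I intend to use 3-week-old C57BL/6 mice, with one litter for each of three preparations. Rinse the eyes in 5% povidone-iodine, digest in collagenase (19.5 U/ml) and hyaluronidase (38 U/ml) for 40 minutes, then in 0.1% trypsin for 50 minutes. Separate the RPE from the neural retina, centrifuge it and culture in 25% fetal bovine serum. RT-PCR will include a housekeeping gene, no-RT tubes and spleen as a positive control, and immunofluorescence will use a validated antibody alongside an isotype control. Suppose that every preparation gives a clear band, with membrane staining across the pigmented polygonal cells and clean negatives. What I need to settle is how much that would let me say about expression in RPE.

That result would establish that these primary mouse RPE cultures express GPR109A mRNA and membrane-localized protein, making them a reasonable system for the agonist work.

Three separate litters provide biological replication. The no-RT tubes exclude genomic DNA as the source of the band, which matters because the coding sequence has no introns, while spleen and the housekeeping gene confirm that the assay and cDNA work.

Could a few macrophages or microglia carried over in the dissection account for it? They express GPR109A and could contribute to a PCR band. However, they could not produce membrane staining across a sheet of pigmented polygonal cells. With a validated antibody and a clean isotype control, that pattern assigns the receptor to the RPE itself, so the conclusion holds.

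I can describe this as reproducible expression in primary cultured RPE from young C57BL/6 mice. Go ahead and order the agonists, and begin with a dose-response for inhibition of forskolin-stimulated cAMP, since the receptor couples to Gi.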